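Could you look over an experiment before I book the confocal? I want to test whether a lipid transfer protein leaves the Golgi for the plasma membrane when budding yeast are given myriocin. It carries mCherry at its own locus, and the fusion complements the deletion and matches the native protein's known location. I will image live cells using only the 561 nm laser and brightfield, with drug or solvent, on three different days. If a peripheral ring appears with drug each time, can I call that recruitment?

Yes, your design supports that reading. The situation in which I distrust a new ring in live budding yeast is when an organelle protein is fused to mTagBFP2. Many of those fusions can outline the cell in one experiment and look normal in the next, which can imitate a drug response. They call for an untagged parent imaged in blue and a matched GFP version.

You are using a validated mCherry fusion and collecting red fluorescence only. Neither the blue protein nor blue-channel background can contribute to your result, so you need no extra strain on that account.

Split each day's culture between myriocin and solvent, and keep incubation time, mounting and laser power equal. Focus through the middle of the cells and draw their outlines from brightfield. With the file names coded, measure peripheral signal as a share of total cell signal, and compare drug with solvent within each day, treating the days as your replicates.

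If that share rises consistently with myriocin, report recruitment to the cell periphery. Go ahead and book the microscope.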